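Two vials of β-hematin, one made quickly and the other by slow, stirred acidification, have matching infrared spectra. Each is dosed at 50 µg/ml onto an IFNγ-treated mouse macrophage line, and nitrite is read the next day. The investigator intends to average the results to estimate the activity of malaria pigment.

For crystals of width L, area scales as L² and mass as L³, so area per mass scales as 1/L. Hasty precipitation favors nanocrystals, so equal weights need not be equivalent stimuli. This probably explains why, in one mouse line, nanocrystals roughly triple IFNγ-induced nitrite while parasite-sized crystals double it. The response changes far less than 1/L, which rules out an arithmetic correction. Instead of averaging, use only batches measuring 0.8–1.0 µm by electron microscopy. Geometry ignores natural pigment's lipids, and that pigment can outperform acid-precipitated material, so determine the direction of bias by comparing them at equal heme doses.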